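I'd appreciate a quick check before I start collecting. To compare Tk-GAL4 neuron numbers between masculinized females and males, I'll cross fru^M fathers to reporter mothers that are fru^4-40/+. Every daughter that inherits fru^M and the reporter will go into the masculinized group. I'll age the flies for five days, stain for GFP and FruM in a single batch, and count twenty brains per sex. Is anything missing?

Your experimental group is defined by one inherited allele while the other is still segregating. That puts two genotypes under one label. Pooling is harmless only if they have the same phenotype, and sharing an active copy doesn't establish that. If they differ, the mean depends on the proportions you happen to collect and describes neither.

About half of your selected daughters will be fru^M/fru^4-40, and the rest will be fru^M/+. The first kind develops the male complement, about five to six FruM-positive Tk-GAL4 neurons per hemibrain. The second develops fewer. Both make FruM from one copy, and no explanation for the difference has been established. Your pooled females would average below males, probably with extra scatter, and it would look as though FruM specifies these cells unreliably.

What's missing is a way to tell which maternal chromosome each fly received. Keep the deficiency over a dominantly marked balancer and select against that marker, or genotype each body while keeping its brain individually identified. Use only fru^M/fru^4-40 daughters for the sufficiency claim, and report any fru^M/+ daughters separately. Sort the males just as carefully, providing +/+, +/fru^4-40 and fru^M/fru^4-40 groups, and add females without fru^M. Then run an ANOVA with Tukey's test on the counts, with groups defined by sex and both fru alleles.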